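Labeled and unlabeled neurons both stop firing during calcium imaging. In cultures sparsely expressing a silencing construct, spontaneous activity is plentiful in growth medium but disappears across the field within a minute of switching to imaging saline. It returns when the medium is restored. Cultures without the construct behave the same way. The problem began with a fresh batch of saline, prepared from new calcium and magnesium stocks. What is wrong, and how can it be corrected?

The new saline most likely contains too much magnesium or calcium, which suppresses firing.

1. Remake it with trusted or commercial stocks, using 2 mM calcium and 1 mM magnesium, or your previous recipe. Compare both batches on one coverslip. Returning activity confirms a bad batch.
2. Check the dilutions and hydrate forms. Weighing anhydrous magnesium chloride as the hexahydrate gives about twice the intended concentration. Swap one stock at a time to find the culprit, which also catches too little calcium.
3. If activity stays absent, check for pH 7.3 to 7.4, potassium at 3 to 5 mM, about 10 mM glucose, and osmolality and temperature matching the medium.

Meanwhile, you can image in conditioned medium under CO2. Repeat any silencing tests made in the suspect saline.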